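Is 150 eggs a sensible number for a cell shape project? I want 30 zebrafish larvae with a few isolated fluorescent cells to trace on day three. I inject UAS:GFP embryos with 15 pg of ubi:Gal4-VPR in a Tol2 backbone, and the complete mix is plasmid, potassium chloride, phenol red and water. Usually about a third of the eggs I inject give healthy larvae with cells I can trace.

Scattered labeling like yours arises because injected plasmid is shared unevenly among dividing cells and is gradually diluted and lost. Little of it integrates, so driver expression tends to be sparse and brief.

That same construct becomes a problem when it is injected with Tol2 transposase. Expression is then broad and sustained, and 15 pg can kill practically the whole batch by day five. You would need QF-VPR or more restricted expression in that case, since extra eggs would not help. Your mix contains no transposase, though, and Tol2 ends do not move by themselves. Keep your driver and do the usual arithmetic.

Divide the larvae you need by the usable fraction. Thirty divided by one third is 90 eggs, and a margin for a poor clutch brings you to about 120. Your 150 is comfortable and should give roughly 50 candidates. Spread the injections over a few clutches, clear out dead embryos daily, and select normally shaped larvae with bright, well separated cells on day three.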